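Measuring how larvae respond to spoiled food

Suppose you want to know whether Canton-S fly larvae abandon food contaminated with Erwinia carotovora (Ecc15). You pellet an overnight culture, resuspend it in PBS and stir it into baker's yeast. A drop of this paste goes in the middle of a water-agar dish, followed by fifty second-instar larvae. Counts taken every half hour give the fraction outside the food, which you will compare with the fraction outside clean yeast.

Replace the water agar with LB or apple-juice agar, and rest the paste on it before adding larvae. Thirty minutes at room temperature works. The plate is part of the stimulus: overnight bacteria are in stationary phase and apparently must resume metabolism to become repellent, and yeast paste alone is insufficient. On nutrient agar, expect most larvae to leave heavily contaminated food within 2.5 hours. On water agar, expect almost none to leave, which is easily mistaken for indifference. Put the clean yeast on nutrient agar too, where larvae should keep feeding.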